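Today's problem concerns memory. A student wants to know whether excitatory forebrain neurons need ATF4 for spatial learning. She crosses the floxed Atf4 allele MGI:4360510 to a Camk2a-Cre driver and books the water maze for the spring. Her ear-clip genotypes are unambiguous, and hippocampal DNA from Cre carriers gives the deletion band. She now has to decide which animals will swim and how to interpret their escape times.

Most of us would test floxed homozygotes with and without Cre, but that assumes the mice without Cre make ATF4. Hers probably do not. This allele has been described as a null in its own right, with a cassette that spoils the first splice donor. Both groups might learn equally badly, and she would declare ATF4 dispensable.

The description comes from just one colony, and the protein evidence is not from brain, so what should she do? She sequences the insertion boundaries. She breeds heterozygotes together, leaving Cre out, and watches for small eyes, runts and fewer than one homozygote in four. Above all, she cultures hippocampal neurons from homozygous and wild-type siblings, adds thapsigargin to bring ATF4 up, and blots them, with phosphorylated PERK showing that the drug worked.

After background and loading corrections, she divides the homozygote band by the wild-type band. About one, with normal mice and loss after Cre, lets her carry on. A clear partial loss puts wild types in every experiment. About zero means she owns a whole-body knockout, and her forebrain question needs a validated allele or local knockdown.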